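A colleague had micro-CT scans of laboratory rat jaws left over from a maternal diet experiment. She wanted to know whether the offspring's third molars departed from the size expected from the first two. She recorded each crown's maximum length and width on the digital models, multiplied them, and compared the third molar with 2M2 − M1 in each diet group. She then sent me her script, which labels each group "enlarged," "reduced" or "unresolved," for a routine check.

The arithmetic is sound, but those labels describe crown area only. However precise the scan, a third molar can exceed its predicted length and still fall short of its predicted area, because width need not change along the row as length does. Area is the model's original variable, while length may be less genetically tied to body size. Neither has been shown to be the better choice.

I recommended running the script again on the lengths from exactly the same rats. For each measure, it should compute every animal's D = (M3 − 2M2 + M1)/M1 and a 95% bootstrap interval for each group mean, resampling whole litters. The table should display length and area side by side, each with its own direction.

A group earns the plain label "enlarged" when both intervals are positive, and "reduced" when both are negative. Any other outcome needs the measure named and a look at the width ratios, W2/W1 and W3/W1, before diet is said to alter inhibition. How often the measures disagree is poorly known, and the second run will show whether they do here.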